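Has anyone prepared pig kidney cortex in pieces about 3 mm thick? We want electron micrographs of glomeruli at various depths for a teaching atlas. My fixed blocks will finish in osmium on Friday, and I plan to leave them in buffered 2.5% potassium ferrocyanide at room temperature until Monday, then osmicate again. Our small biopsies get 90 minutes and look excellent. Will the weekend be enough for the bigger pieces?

It could be too much. Ferrocyanide can take deposited osmium back out, working inward from exposed surfaces, and days at room temperature may leave a block in fragments. Your biopsy timing carries the opposite risk of poorly contrasted deep glomeruli. Multiplying it by the thickness ratio squared won't resolve this, because that rule ignores stain loss.

There is no universal safe limit. Some labs are wary of exceeding about 12 hours, yet 2 mm brain blocks can come out well after 17–22 hours at room temperature and another round of osmium. These figures concern brain, so kidney needs checking. Don't borrow multiday timings from whole-brain recipes, which involve 4 °C and long rinses.

Unless you have a validated kidney procedure to follow from start to finish, run spare blocks midweek. Verify that osmium has penetrated fully, then stop the ferrocyanide at 1.5, 6, 12, 18 and 24 hours, changing nothing downstream. Compare outermost and innermost glomeruli in the electron microscope. You want the first time point with crisp membranes inside and no fading or crumbling outside.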